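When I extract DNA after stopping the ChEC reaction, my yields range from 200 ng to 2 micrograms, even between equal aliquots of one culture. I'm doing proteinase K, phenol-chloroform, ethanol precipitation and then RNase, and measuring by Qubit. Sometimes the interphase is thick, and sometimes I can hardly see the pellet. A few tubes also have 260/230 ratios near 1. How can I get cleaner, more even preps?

You're probably losing DNA at the interphase and pellet, and carrying over phenol or salt.

1. Digest with fresh proteinase K and SDS at 55 degrees for an hour to shrink the interphase.
2. Use phase-lock tubes, or take a fixed aqueous volume and back-extract thick interphases.
3. Add a chloroform extraction to remove phenol.
4. Precipitate with 20 micrograms of glycogen, 0.1 volume of 3 M sodium acetate and 2.5 volumes of ethanol. Chill, spin for 20 minutes, wash twice with 70% ethanol and dry briefly.
5. Dissolve fully before RNase and Qubit.

Try this on one lysate split four ways. If those agree but real samples don't, look for cell loss during washes. Trust 260/230 only above roughly 20 ng per microliter.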